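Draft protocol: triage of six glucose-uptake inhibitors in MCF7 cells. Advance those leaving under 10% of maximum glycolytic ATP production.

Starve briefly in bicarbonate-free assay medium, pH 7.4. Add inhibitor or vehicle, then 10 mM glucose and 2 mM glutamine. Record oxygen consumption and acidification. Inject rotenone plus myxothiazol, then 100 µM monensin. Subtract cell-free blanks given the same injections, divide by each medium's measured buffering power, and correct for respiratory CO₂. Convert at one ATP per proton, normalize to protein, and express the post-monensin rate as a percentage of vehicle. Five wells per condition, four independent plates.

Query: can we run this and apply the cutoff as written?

What does the cutoff assume? It assumes that a cell with no glycolysis reads close to zero. So I need to ask what else makes acid.

Could it be respiratory CO₂? That is corrected, and respiration is blocked by the final reading. Could the compounds change buffering or pH? The measured buffering power and injected blanks cover that. Is one ATP per proton fair? Yes, for glucose converted to lactate. Glycogen could survive a brief starvation and supply some lactate, though that would at least be real glycolysis.

What about monensin itself? It exchanges sodium for protons across membranes. Sodium runs into the cell, and protons come out. This needs no glycolysis, only an ion gradient. And 100 µM is a high dose. Would the blanks remove this signal? No, because they have no membranes or gradients.

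Is it large enough to matter? Cells hold tens of millimolar of buffered protons, so I expect a finite but appreciable release. It may be minor beside the vehicle rate. But a good inhibitor plus respiratory poisons leaves almost no ATP supply. The sodium pump stalls, and net ATP breakdown releases more acid. The protocol would count all of this as ATP production. A floor near a tenth of vehicle seems plausible to me, especially soon after injection. I cannot fix its size from here, and replication will not remove it.

Would I apply the cutoff as written? No. I see a real risk of rejecting an inhibitor that works almost completely. Run the plates, but measure lactate released over the interval after monensin, and apply the 10% cutoff to that rate relative to vehicle. Also include cells given 2-deoxyglucose without glucose, with the same later injections. They will show how much acidification remains when glycolysis is shut down.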